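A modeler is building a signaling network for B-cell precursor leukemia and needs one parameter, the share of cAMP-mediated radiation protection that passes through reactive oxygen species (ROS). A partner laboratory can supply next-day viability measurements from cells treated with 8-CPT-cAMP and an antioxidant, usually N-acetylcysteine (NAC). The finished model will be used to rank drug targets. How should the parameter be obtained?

A cell counted as alive has survived both its drugs and the radiation. Radiation-specific killing is therefore K = 1 − (irradiated viability / matched unirradiated viability). Protection is P₀ = K(vehicle) − K(agonist) without scavenger, and P₁ = K(scavenger) − K(combination) with it. The share removed by scavenging is 1 − P₁/P₀.

Assigning that share to ROS assumes that the scavenger affects survival only by removing ROS. NAC violates this assumption, because with 8-CPT-cAMP it triggers heavy apoptosis even in unirradiated cells. Normalizing cannot undo that stress, so the model could promote ROS targets that play no part in protection.

Request measurements with 100 μM ascorbate instead, given an hour before the agonist, and with all four treatments both irradiated and unirradiated. Reject the scavenger if the unirradiated combination kills clearly more than either component, however benign it looks alone. Then verify that treatment-induced ROS fell, and calculate the share. Treat it as approximate, since scavenging may be incomplete. A value near zero is plausible, while a substantial one needs confirmation with another compatible scavenger.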